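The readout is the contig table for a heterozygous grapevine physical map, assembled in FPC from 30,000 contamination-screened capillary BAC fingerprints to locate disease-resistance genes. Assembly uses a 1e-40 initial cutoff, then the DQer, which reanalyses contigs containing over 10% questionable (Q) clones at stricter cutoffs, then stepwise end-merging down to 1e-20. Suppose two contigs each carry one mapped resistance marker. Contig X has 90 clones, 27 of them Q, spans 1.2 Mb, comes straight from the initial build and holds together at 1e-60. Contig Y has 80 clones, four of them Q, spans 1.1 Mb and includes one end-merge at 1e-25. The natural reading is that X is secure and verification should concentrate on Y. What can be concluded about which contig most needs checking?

Y's obvious weak point is that merge at 1e-25, which is much looser than the initial build. Still, end-merging only considers clones at contig ends, which limits chance matches, and four Q clones in 80 is just 5%. That doesn't prove the join, since a false end-to-end link needn't create many Qs, but the doubt sits in one known place.

Now, X has 27 in 90, or 30%, so the DQer would have tried it and failed to split it. Does holding at 1e-60 clear it? The cutoff tells us that clones share too many bands for coincidence, while a Q tells us that a clone's bands fit poorly into the consensus map. Tightening the cutoff breaks chance overlaps, but clones from similar stretches of DNA really do share bands, so they can survive it while fitting no single order, though results differ between labs on how reliably a high remaining Q fraction marks such false joins.

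And we have two ready sources of those here. The vine is heterozygous, so two haplotypes could be forced into one map, scrambling the order and inflating the length. Resistance genes also tend to occur in duplicated clusters, so paralogous segments could be joined. Contamination screening removes neither.

Would depth give it away? X has 75 clones per megabase and Y about 73, so there's no obvious pile-up. But those spans come from the consensus band maps, and mismatched bands could stretch X enough to hide extra depth. Poor fingerprints could also produce Qs, though that would still leave the order doubtful.

So we can't call X chimeric, as it may be two haplotypes of the right locus, but its stability doesn't explain its conflicts, and one marker can't validate either contig's layout. I'd check X first, using genetically mapped BAC-end markers along its length that distinguish alleles from paralogues, and give Y a single targeted check across its merge.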